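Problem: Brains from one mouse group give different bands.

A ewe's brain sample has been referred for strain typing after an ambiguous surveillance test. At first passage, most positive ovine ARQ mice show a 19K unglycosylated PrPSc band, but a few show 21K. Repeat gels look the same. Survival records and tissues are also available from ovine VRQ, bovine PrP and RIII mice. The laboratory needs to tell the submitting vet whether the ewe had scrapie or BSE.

Likely cause: Recipients influence band size. Even reference goat BSE can yield some 21K brains in an ARQ line, and scrapie can yield 19K, probably through selection of a minor CH1641-like component. A split therefore proves neither contamination nor scrapie, and the majority band does not settle the diagnosis.

Remedy:

1. Confirm that all groups received portions of the same homogenate and that each line has BSE and scrapie references. Do not borrow expectations from another ARQ line, which may give uniform bands despite having the same PrP sequence.
2. Record each positive brain as 19K, 21K or mixed, without pooling. Keep BSE under consideration if any 19K appears.
3. Work out the proportion of positive mice per line, omitting negatives lost before day 100.
4. Multiply that proportion by a score for the positive animals' mean survival to obtain transmission efficiency. Use 1.00 for under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for 600 or more.
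5. Make the deciding comparison. If VRQ efficiency falls below both ARQ and bovine PrP efficiency, treat the sample as BSE-like, even with some 21K brains present.
6. Look for supporting blots. Predominantly diglycosylated PrPSc in bovine PrP mice and 19K in RIII mice favour BSE. Much less glycosylated 19K in bovine PrP mice and 21K in RIII mice favour scrapie.
7. Rule out BSE only if both the efficiencies and the blots indicate scrapie. If they conflict, or no line transmits well, issue an inconclusive result.

Caution: These criteria come from limited work on goat material, so check that a known sheep BSE reference shows the expected ranking before relying on them for this ewe. Blot methods vary between laboratories, a weak inoculum can skew the ranking, and performance with BSE and scrapie together is unknown.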